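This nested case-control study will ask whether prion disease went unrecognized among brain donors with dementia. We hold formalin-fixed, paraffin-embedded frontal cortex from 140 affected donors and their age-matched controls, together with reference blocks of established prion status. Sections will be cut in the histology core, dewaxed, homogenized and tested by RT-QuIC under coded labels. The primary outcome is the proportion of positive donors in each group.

Every block will be trimmed with one new blade and sampled with a second. Reactive negatives and doubtful specimens will be recut likewise, because microtome carry-over can survive retesting whereas random reactions may fade.

With carry-over excluded, we will titrate known positives, weak ones included, against dozens of identically processed negatives. All donors will be classified at the single best-separating dilution, provisionally 10⁻⁴ tissue (10% homogenate diluted 1:1,000). Signal confined to 10⁻² or 10⁻³ will require immunohistochemical confirmation, since concentrated dewaxed brain generally escapes inhibition but, in some laboratories, gives false positives.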